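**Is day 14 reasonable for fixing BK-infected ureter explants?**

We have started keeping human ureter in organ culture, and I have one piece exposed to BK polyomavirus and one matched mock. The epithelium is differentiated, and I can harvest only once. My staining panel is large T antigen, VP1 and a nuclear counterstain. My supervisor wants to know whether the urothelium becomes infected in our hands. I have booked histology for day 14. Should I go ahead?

**Best answer:** Yes, keep the booking. Two weeks is too soon when the target is the tissue's APOBEC3 response, which appears around day 21, mainly beside infected cells being extruded. Your panel asks only about viral proteins, and both can already be widespread by day 14.

Fix the two pieces together, stain several levels alongside a known positive control, and look for nuclear large T antigen and VP1 in the urothelium. Clear staining in the exposed piece, with none in the mock, answers your supervisor's question.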